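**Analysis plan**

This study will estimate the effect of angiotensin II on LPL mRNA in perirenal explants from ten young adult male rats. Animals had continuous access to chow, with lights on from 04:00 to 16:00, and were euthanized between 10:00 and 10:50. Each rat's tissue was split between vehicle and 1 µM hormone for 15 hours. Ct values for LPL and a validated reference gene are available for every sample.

Fed donors can yield false negatives when fat is removed at lights-on or mid-dark, probably for lack of phospholipase C β4. Our 10:00 start was six hours after lights-on, when the tissue is expected to respond, so the standard paired analysis applies.

We will subtract reference Ct from LPL Ct to obtain ΔCt, then subtract each rat's vehicle ΔCt from its treated value to obtain ΔΔCt. We will test mean ΔΔCt against zero with a two-sided t test and report 2^(−mean ΔΔCt) with its 95% confidence interval, counting each rat once.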